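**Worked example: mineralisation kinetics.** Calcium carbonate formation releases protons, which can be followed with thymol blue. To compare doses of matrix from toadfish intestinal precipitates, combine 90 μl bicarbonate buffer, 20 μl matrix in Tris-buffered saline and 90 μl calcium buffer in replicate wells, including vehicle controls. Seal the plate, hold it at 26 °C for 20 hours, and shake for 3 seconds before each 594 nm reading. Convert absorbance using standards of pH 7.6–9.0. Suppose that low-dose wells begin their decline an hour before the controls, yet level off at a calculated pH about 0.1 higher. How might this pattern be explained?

The likeliest explanation is that a low dose of matrix helps calcium carbonate nucleate but limits how much finally precipitates. These effects are compatible because starting a crystal and continuing its growth are different steps.

The earlier decline indicates a shorter induction period. Acidic matrix proteins can gather calcium ions and provide surfaces on which nuclei form more easily, so proton release begins sooner. Once mineral is present, the same proteins can adsorb to its growth sites. As calcium and carbonate are consumed, the driving force falls, and coated crystals can stall at a supersaturation that would still allow bare ones to grow. The matrix might also stabilise a more soluble form, such as amorphous calcium carbonate. Either route releases fewer protons and leaves a higher plateau.

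The Tris added with the matrix does buffer the reaction, but the vehicle controls contain the same amount, so it cannot account for the difference. A low dose of protein adds very little buffering beside the bicarbonate and Tris already present.

A plateau 0.1 unit higher corresponds to about 20% less free hydrogen ion. Most released protons are taken up by buffer, so the difference in mineral yield need not be 20%. Report the earlier onset and higher plateau as separate effects. Measuring the remaining dissolved calcium would quantify the yield, and infrared spectroscopy of the solid would show whether the mineral form had changed.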